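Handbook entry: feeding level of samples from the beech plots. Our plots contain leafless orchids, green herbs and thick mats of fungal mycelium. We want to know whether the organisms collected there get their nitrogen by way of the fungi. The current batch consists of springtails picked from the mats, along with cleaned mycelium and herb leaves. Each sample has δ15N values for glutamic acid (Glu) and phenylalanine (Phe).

1. Identify the consumer. In plants that feed on fungi, Phe rises well above its source, making the Glu–Phe difference look autotrophic. Springtails are animals, so their Phe stays close to the dietary value and the standard calculation applies.
2. Calculate trophic position as (Glu − Phe + 8.4)/7.6 + 1, since Glu gains about 7–8‰ per feeding step.
3. Do the same for the mycelium, which should fall around 2–3. Springtails about one level above it are consistent with a fungal diet.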